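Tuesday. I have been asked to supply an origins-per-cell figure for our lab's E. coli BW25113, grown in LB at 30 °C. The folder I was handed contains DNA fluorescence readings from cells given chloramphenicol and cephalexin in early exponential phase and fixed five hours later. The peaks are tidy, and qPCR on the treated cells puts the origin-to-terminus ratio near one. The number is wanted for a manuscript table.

What do these checks actually tell me? Tidy peaks and a ratio near one mean the forks finished. I also need initiation to have stopped when the drugs went in, and neither check addresses that.

With chloramphenicol I can't assume it. Translation stops almost at once, but origins go on firing longer than under rifampicin, possibly because transcription near the origin still helps them, though that is unproven. A cell about to go from four origins to eight can do so and be scored as eight. So this folder gives me a ceiling, perhaps a quarter too high.

For the table, I'll grow a fresh exponential culture and add rifampicin at 300 µg/ml along with cephalexin at 36 µg/ml. After about four hours, once the histogram has settled, I'll sum chromosome number times cell fraction over all peaks. Rifampicin isn't proven to act instantly either, but it is the better reference.

Not every lab sees the same gap, so I'll put half that culture into chloramphenicol at 200 µg/ml with cephalexin. The ratio of means will show how large ours is.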